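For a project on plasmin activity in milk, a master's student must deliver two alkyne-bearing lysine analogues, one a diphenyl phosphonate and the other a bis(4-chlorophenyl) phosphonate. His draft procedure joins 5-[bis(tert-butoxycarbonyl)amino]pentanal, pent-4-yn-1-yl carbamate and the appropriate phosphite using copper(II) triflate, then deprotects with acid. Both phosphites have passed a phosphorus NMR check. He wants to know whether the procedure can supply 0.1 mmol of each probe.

Question 1. Which ingredient most limits his output, and what should replace it?

The aldehyde does. Its second Boc group is meant to stop ring closure but may not withstand the catalyst, and at most about one part in twenty becomes product. Switching to 5-azidopentanal should improve that more than tenfold. This potentially explosive compound must be freed of inorganic azide, handled in small shielded batches and never distilled.

Question 2. Can one recipe serve both esters?

He cannot assume so. For the diphenyl compound, he should stir the components with catalytic copper(II) triflate in dichloromethane at room temperature for 16 hours, omitting reductants that would encourage azide–alkyne coupling. The chlorophenyl version is unproven, so he should screen catalysts and solvents on small portions.

Question 3. How does he obtain enough free amine?

He reduces with polymer-bound triphenylphosphine in THF for roughly 72 hours, includes water to cleave the iminophosphorane, and filters. Since yield estimates are thinly supported, he pilots both steps and starts with 0.1 mmol divided by their fractional yields multiplied together.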